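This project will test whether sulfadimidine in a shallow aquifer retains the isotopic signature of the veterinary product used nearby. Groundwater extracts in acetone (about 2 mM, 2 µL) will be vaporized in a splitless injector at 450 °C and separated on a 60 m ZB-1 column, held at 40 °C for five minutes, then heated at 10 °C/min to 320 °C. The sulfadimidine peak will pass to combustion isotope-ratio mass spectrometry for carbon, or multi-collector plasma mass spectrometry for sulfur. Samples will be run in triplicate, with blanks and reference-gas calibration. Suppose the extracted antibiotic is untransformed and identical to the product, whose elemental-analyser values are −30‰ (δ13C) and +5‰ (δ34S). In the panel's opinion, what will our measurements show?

Untransformed sulfadimidine identical to the product should return about −30‰ for carbon and +5‰ for sulfur, provided it reaches the detector intact or any losses do not discriminate between isotopes.

The injector makes that doubtful. Sulfadimidine is polar, barely volatile and thermally labile, and splitless injection holds it in the liner for many seconds. At 450 °C, extensive cleavage of the sulfonamide linkage and loss of SO2 are expected. Bonds to lighter isotopes generally break faster, so surviving molecules would probably be enriched in 34S, with a smaller carbon shift because that effect is diluted across twelve atoms. Triplicates, blanks and reference gas would not reveal this bias.

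The panel therefore expects a small or absent parent peak, accompanied by decomposition products. Any ratios obtained could differ from the product by an unpredictable amount and falsely suggest another source or degradation in the aquifer. The applicants should use derivatization with cool on-column injection, or a liquid chromatographic method, and recover the product's elemental-analyser values through the whole procedure before interpreting groundwater.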